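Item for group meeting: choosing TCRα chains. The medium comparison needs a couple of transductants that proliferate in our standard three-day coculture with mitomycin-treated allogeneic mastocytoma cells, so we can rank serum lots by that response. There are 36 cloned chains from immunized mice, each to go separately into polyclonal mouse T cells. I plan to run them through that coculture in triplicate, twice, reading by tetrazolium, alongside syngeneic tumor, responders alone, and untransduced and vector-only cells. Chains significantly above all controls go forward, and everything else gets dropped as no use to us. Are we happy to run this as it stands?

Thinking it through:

What does this screen have to deliver? It needs a couple of transductants that respond well in one particular coculture. It does not need to identify every alloreactive chain. I will judge the risks against that goal.

Can a lone alpha chain do anything? It can pair with endogenous beta chains in polyclonal cells. Only some pairings will recognize the tumor, so some chains will look weak. Others may give killing or cytokines with little proliferation. Would dropping those hurt? I don't think so. They would be poor tools for ranking serum by this response.

Could the tumor distort the tetrazolium signal? Mitomycin stops division, but treated cells can still reduce the dye. That background is also present when vector-only and untransduced cells meet the same stimulators. So is the ordinary polyclonal alloresponse. A winner must exceed both. What if a strongly cytotoxic transductant kills the stimulators and lowers the total signal? Then a real responder could be missed. That would matter in a survey of specificity. Here it removes a candidate whose signal would be awkward in your serum comparison too.

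Could a false hit get through? Testing 36 chains invites a chance result. But you have triplicates, two runs and several controls to beat. Responders alone and syngeneic tumor should expose growth that does not depend on the allogeneic cells. Could uneven transduction reorder the chains? It could, but you are choosing preparations that work, and you make no claim about receptor affinity.

Is there a mismatch between the screen and its later use? I see none. You are selecting in the same coculture that you will use to rank the lots. The likely errors mostly cost you candidates you do not need.

I am fairly confident the design suits its purpose. Yes, run it as it stands.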